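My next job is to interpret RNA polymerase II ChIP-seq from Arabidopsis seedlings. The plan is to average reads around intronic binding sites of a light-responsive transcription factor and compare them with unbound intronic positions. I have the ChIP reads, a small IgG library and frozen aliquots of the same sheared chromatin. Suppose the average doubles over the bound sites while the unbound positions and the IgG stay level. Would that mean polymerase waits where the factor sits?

I couldn't say so yet. A ChIP samples its starting chromatin, so anything plentiful before the antibody goes in can look bound afterward. At intronic CTCF sites in human and mouse cells, over-representation in input produces just this sort of polymerase bump. In seedlings that is a risk I need to measure. Unbound positions won't reveal a bias specific to the bound sites, and a thin IgG library can look level despite one.

First I'll make an input library from the frozen chromatin, using the same protocol and sequencing to about the ChIP's depth. That matters more than any statistics that follow.

Next I'll pair each site with an unbound position in the same transcript, equally far from a splice site, and remove duplicates from both libraries. I'll plot ChIP and input separately at both sets of positions, then calculate ChIP reads per input read in each bin.

For a test, I can sum each bin's counts into a two-by-two table, ChIP and input against bound and unbound, and apply Fisher's exact test. To estimate the false-positive rate, I'll shuffle the bound and unbound labels until the cumulative fraction of P-values below 0.01 changes by less than 0.001 for 10 consecutive iterations.

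If input doubles too, I'll report no detectable enrichment beyond input, which leaves room for a weak signal or binding at a few loci. If input dips under a flat ChIP, I'll suspect that the raised ratio is false. If ChIP outclimbs input, I still need an independent assay, because the immunoprecipitation can add bias that input never sees. For pausing, I'd look for a sense-strand peak at the same position in GRO-seq, which measures nascent transcription.

Until the input is sequenced, I'll describe any bump as read accumulation of undetermined origin.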